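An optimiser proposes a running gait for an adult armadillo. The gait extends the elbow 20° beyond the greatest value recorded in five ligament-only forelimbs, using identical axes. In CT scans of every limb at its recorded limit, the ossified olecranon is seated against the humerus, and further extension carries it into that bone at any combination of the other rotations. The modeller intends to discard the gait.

**1. When is exceeding a cadaver range weak grounds for discarding a gait?**

It is weak when the boundary reflects how hard someone dared to pull on delicate soft tissue, how the bones were mounted or which few individuals were available. In small, cartilaginous joints, living motion can pass such a boundary by an amount similar to the differences among specimens. Recordings from live animals are then needed to settle the matter.

**2. Does that concern apply to this elbow?**

It does not. The scans show that extension ends at contact between bones in every specimen. More torque could produce the proposed angle only by breaking or dislocating the joint, and changing the other rotations offers no way around the contact. The stopping point therefore owes nothing to cautious handling.

**3. What should the modeller do?**

The modeller should discard the gait as intended, giving bone interpenetration as the reason. The next step is to constrain elbow extension at bony contact, rerun the optimiser and verify that the new stride keeps the joint articulated without overlap.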